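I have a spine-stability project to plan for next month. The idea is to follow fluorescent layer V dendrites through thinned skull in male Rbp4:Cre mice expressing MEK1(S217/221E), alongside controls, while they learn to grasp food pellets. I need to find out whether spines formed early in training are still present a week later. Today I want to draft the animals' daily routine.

I'll limit food removal to 2-4 hours before a single 5-minute reaching session each day, for mutants and controls alike. That matters more than any microscope setting, because I can't score a spine's persistence if I lose the mouse.

Copying a normal mild restriction protocol would be tempting, since I think of this as a cortical model. But Rbp4:Cre acts in the liver too, and these mutants have oversized livers. They can also grow ill and die when restricted, though I have only anecdote to go on and no settled explanation. The short fast is enough for learning. Whether it spares any animals remains to be shown.

Before surgery, I'll agree on humane endpoints and follow weight, condition and survival in freely fed mice of the right age. Healthy, fully recovered animals will begin with 2 hours and get their food back straight after reaching.

If weights stay steady, condition is good and reaches are plentiful, that is my routine. If mutants sicken, I'll end the fasting and pilot brain-restricted viral targeting, untested though it is as a fix.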